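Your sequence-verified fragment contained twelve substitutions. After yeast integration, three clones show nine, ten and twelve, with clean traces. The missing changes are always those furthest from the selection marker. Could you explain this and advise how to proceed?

The likeliest explanation is that recombination occurred inside the gene. The stretches between your substitutions still match the chromosome, so they can serve as homology just as the intended arm does. Selection only demands the marker, and an exchange partway through the mutated region leaves everything beyond it wild type. Mismatch repair during integration can give the same result. Either way, the furthest changes are lost most often, and the traces are clean because each clone carries one finished allele.

The clone with all twelve is the one you want, so I'd proceed as follows:

1. Streak it to single colonies and freeze a stock.
2. Amplify the locus with primers outside both homology arms and sequence the whole product, if you haven't already. This confirms the position and excludes new mutations. A single product of the expected size also argues against tandem integration.
3. Get a second, independent clone, since transformation can introduce unrelated mutations. Screen another eight to twelve colonies at the furthest substitution first, by sequencing or a diagnostic digest, then fully sequence the positives.
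4. Compare both with a wild-type allele carrying the same marker, because the cassette itself can affect expression. If you cross or sporulate them, sequence the final haploids too.

If complete clones prove rare, extend the homology beyond the furthest substitution to about 500 bp, which gives recombination more room to happen in the right place. For a series of alleles, it's better to replace the whole region with URA3 first and then integrate into that strain, leaving no internal homology at the target. An essential gene needs a diploid or a covering plasmid for this. Sites can still be lost in such a diploid despite correct marker exchange, probably by repair from the remaining wild-type copy, so keep sequencing the whole allele. Cas9 cutting near the distant sites is another good option, provided your changes destroy the guide target. If sites keep reverting, skip integration and put the allele with its own promoter on a centromeric plasmid in the deletion strain. Verify it again and compare with wild type on the same vector, since copy number varies.

Keep the nine and ten clones, labelled with their exact genotypes. If the full mutant has a phenotype, they'll help show whether the last few sites matter.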